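A hasty reader dismisses a deletion found in only one of two cloned plantlets as noise. Yet plantlets from one culture line can carry different deletions, and insisting that replicates agree can discard even the line's commonest one.

Bacterial comparisons suffer similarly when software deletes short sequences read fewer than five times. At modest depth, many genuine sequences are that scarce, so isolates look too alike. Both filters demand something that real cases need not have.

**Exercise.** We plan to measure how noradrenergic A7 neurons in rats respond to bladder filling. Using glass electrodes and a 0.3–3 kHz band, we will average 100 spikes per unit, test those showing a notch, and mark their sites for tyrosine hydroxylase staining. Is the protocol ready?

**Solution.** One compulsory trait controls entry, so true cases without it disappear unexamined. The notch corresponds to replicate agreement or the fifth read. Requiring it could exclude most putative noradrenergic cells, leaving a minority's bladder responses to represent A7.

Revise the protocol first. Width is a poor substitute, because durations overlap between classes. These cells are better recognised by a disproportionately delayed trough. Test every isolated unit, and divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2). Take ratios above about 1.7 as candidates, adjusting this provisional cutoff to the gap in your histogram. Call them putative noradrenergic, notched or not, when their sites lie among stained neurons.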